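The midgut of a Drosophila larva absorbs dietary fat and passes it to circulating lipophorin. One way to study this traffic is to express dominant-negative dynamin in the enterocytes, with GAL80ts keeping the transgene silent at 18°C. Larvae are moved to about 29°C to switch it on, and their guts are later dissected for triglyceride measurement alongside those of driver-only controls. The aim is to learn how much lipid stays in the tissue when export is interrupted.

Dissect about 6 hours after the shift. Although a full day would seem to allow more accumulation, retention is transient. Droplets increase within 3 hours, fill most of the posterior midgut by 6, and are strongly reduced by 24. A late sample may therefore show normal or even lowered triglyceride. One untested explanation is that prolonged dynamin inhibition also impairs uptake. Because this schedule rests on qualitative imaging of second instars, confirm it for your stage and diet by staining with Nile red at 0, 3, 6, 9, 12 and 24 hours.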